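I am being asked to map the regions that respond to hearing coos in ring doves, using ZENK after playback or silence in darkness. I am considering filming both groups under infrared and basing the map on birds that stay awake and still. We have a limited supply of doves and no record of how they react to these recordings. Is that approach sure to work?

No, because too few doves may stay still, and those that do may be less responsive. It remains my best default. Movement induces ZENK in doves, so if coos set them moving, as song can with songbirds in darkness, pooling everyone could make movement areas look auditory.

I'll first film about eight through matched 30-minute periods of coos and silence, scoring blind. If coos change movement and a fraction p stay still, I'll need about n/p birds to keep n. Then I'll compare awake, still listeners with still controls and analyze movers separately.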